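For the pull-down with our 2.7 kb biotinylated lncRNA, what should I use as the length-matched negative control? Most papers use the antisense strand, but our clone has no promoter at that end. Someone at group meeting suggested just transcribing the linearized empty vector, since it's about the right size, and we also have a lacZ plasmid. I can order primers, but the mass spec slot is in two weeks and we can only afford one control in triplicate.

Use the antisense. You can add the promoter by PCR without recloning, which should take under a week, including primer delivery.

1. Order a reverse primer matching the lncRNA's 3' end, with a 5' tail carrying a few spare bases and the T7 promoter, including its initiating Gs. Pair it with a plain forward primer, and leave any poly(A) tract outside the amplicon.
2. Amplify from about 1 ng of plasmid with a high-fidelity polymerase, confirm a single 2.7 kb band and column-purify.
3. Transcribe 0.5 µg alongside the sense template, using the same biotin-UTP mix, then DNase-treat and purify both.
4. Check length on a denaturing gel and labeling by streptavidin dot blot, since the strands may differ in U content.
5. Fold both identically and use equal molar amounts, splitting each replicate lysate between sense and control.

Order primers for a 2.7 kb stretch of lacZ at the same time, with the promoter on the forward primer. It's an accepted control and your fallback if the antisense transcribes poorly, though it won't match GC content exactly as the antisense does.

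I'd skip the empty vector. Getting 2.7 kb from it would almost certainly mean transcribing through the replication origin, and a pUC-type origin can act as an unannotated T7 terminator. Roughly half of your control molecules could end there, so a template of the right size may not give you length-matched RNA.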